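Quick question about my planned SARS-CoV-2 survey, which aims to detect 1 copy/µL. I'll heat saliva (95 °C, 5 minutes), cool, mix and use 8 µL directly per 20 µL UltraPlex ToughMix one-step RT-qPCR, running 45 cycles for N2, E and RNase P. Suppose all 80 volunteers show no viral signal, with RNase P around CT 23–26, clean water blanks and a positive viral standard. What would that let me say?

At 1 copy/µL, an 8 µL input contains eight copies on average. The chance of receiving none is about 0.03%, so sampling alone does not undermine the aim. If only half the copies were amplifiable, a given target would be missed about 2% of the time, and having both N2 and E provides some further protection.

The main concern is that crude saliva varies and could inhibit some reactions. RNase P at CT 23–26 in all 80 samples argues strongly against substantial PCR inhibition, which should produce late or failed outliers. Modest delays could hide within that range, but eight copies would be expected at roughly CT 35, and a delay of two or three cycles would still give a signal within 45. Heating and an inhibitor-tolerant mix also make widespread failure unlikely.

RNase P can amplify from genomic DNA, however, so it does not prove that RNA survived or was reverse transcribed in each specimen. The viral standard, if it is RNA, shows that the reverse transcription reagents worked. A few-fold loss in saliva could hide a sample right at 1 copy/µL, but hiding one at 100 copies/µL would require a loss of several hundredfold, which nothing here suggests. This affects the exact detection limit more than the overall reading.

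The result would support saying that no SARS-CoV-2 RNA was detected in any of the 80 volunteers, and that probably none was shedding appreciably above the assay's limit when sampled. Quoting that limit as 1 copy/µL requires showing detection of virus spiked into saliva at that level before heating. Very early infection or shedding below the limit would remain possible.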